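Seeing normal staining for glucocerebrosidase, a hasty reader would declare this enzyme unaffected in progranulin-related dementia. Yet its mature form is depleted while an incompletely processed form accumulates, and an antibody binding both adds them together. Any measurement that lumps different populations can stay nearly steady while one of them changes sharply.

**Worked case**

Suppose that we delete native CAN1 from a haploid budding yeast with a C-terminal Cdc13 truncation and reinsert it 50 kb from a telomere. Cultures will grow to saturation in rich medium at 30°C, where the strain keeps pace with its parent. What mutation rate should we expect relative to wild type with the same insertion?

The growth curve corresponds to the indiscriminate antibody, and cells with uncapped telomeres to the form it cannot distinguish. Here the majority simply swamps them. Predicting a wild-type rate would be an underestimate, because resection leaves their DNA single-stranded and highly mutable. For illustration, exposing the reporter in 1% of surviving divisions, at 300 times the usual mutability, quadruples the rate.

How far this extends must be learned from yeast itself. In a normally growing mutant, tracts can exceed 70 kb. Start by expecting about fourfold at 50 kb, twofold near 70 kb and no increase by about 90 kb. Since these values rest on one allele and arm, place reporters at 50, 70 and beyond 90 kb. Grow at least twelve cultures each, more for the middle site, select at 23°C, and compare median rates with 95% confidence intervals.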